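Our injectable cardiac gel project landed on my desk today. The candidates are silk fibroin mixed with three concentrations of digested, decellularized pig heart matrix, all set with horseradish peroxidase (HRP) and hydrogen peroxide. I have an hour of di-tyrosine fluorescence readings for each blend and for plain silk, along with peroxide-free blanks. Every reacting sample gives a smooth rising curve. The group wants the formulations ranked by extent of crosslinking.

Before ranking anything, I need to see what the matrix does alone under the same chemistry. Matrix fluorescence can sink for roughly ten minutes once HRP and peroxide are both present, and extra peroxide deepens the loss. A starting value comes too early to record this, and our blanks never react. Smooth curves are no reassurance, because silk's strong signal could cover the decline.

That means running another plate.

1. I will load silk, all three blends, and matrix alone at all three concentrations, with identical HRP and peroxide doses. Extra matrix wells without HRP will show drift.
2. I will read at 360 nm excitation and 460 nm emission just before peroxide, immediately afterward, and at intervals of five minutes or less. The earlier reading is F(0) unless dilution is appreciable, in which case I will use the first one after addition.
3. Subtracting each well's F(0) gives S(t) for silk and B(t) for blends.
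4. For every matrix batch and concentration, I will average the reacting matrix-only traces and locate the minimum, at time tmin.
5. From tmin onward, each matrix well gives E(t) = F(t) − F(tmin). Its drop, D = F(0) − F(tmin), goes in a separate column. Crosslinking during the decline cannot be resolved.
6. I will draw each B(t) beside S(t) + E(t).

The components may not add up. An excess could mean that silk softens the background loss or that it bonds with the matrix, and fluorescence cannot tell me which. Blend minus matrix therefore cannot be assumed to represent silk crosslinking.

To test the ranking roughly, I will add the matching D to each plateau and call any pair that swaps places unresolved. Gelation needs its own test.

The evidence for this behavior is narrow, and heart matrix may differ. If its traces never dip, I can keep simple baseline subtraction.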